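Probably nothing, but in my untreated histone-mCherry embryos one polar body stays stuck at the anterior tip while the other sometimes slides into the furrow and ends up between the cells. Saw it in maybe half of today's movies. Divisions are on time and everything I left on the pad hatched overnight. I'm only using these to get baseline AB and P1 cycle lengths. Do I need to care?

No, that's normal. The first polar body is extruded while the eggshell is still forming and gets trapped in its layers, so it stays at the anterior tip. The second sits inside the permeability barrier, against the embryo, and is often drawn into the first cleavage furrow. Seeing that in half your movies is unremarkable, and with on-time divisions and full hatching I'd keep them all in the baseline.

The only nuisance is that the second polar body is a bright histone spot that can be mistaken for a lagging chromosome or picked up by automated tracking. It stays small and compact while the real nuclei swell, and stepping through z alongside transmitted light usually settles any doubt. A size filter will generally remove it from tracking.

For the cycle lengths, use the same landmark throughout. Anaphase onset is the sharpest with histone-mCherry, so I'd measure from P0 anaphase to anaphase in AB and in P1, with frames every 10 to 15 seconds. Expect P1 to divide roughly two minutes after AB at 20°C. Record the temperature near the slide each session, because a degree or two of drift will noticeably shift your numbers.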